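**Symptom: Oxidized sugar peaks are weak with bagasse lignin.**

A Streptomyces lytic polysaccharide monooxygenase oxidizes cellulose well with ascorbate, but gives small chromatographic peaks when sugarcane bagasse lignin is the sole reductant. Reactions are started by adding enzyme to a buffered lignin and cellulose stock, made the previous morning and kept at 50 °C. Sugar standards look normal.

**Possible cause:** The stock may have become less productive during its warm day, even though nothing was taken out. The reason is unknown.

**Remedy:** Start again from dry lignin, adding cellulose, buffer and enzyme at the same sitting. Do not rinse the lignin, because soluble phenolics seem to carry the electrons and washed solid supports very little activity.

**Confirmation:** This effect is lightly documented and not seen consistently across labs. Run replicates of day-old and new mixtures for equal reaction times, and subtract no-enzyme blanks. Stop using the stock if it yields clearly less.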